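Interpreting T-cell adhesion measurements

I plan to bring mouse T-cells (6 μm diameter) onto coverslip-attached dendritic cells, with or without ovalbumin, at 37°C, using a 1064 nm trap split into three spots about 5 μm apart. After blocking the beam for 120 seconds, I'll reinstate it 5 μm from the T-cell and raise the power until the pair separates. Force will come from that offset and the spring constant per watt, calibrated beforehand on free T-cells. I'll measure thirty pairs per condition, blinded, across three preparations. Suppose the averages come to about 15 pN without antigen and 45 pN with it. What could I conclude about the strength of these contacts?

What I actually record here is the laser power at separation. It becomes a force only if stiffness multiplied by 5 μm describes the pull on the cell, so I need to ask whether the trap is still a spring at that distance.

A focused spot pulls on a cell by refracting through it. The force is roughly linear for small displacements, peaks around the cell's edge and falls steeply once the light misses the cell. This T-cell has a radius of 3 μm, so a spot 5 μm from its centre lies about 2 μm outside it. Three spots broaden the trap, and one may still overlap the cell, but then the force depends on that spot's position and its share of the power. It would not follow the slope measured near a free cell's resting position. Linearity would have to hold to nearly a cell diameter, which is implausible. The error could easily be severalfold, most likely an overestimate.

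I also wonder whether the comparison survives. At fixed geometry, force still scales with power, so the unknown factor cancels if both groups sit alike in the beam. However, T-cells recognising antigen can flatten and shift within two minutes, and near the trap's edge a micrometre matters considerably. That could distort the threefold ratio, although stronger adhesion remains the likeliest reason for needing more power.

I would conclude that antigen-bearing contacts took about three times the power to separate and are probably stronger, but I would not report 15 and 45 pN as their strengths. To obtain forces, I would calibrate force per watt against displacement using viscous drag on T-cells in the same three-spot pattern, correcting for the nearby coverslip. I would then pull from a smaller offset within that measured range and use video to find the actual cell-to-trap distance at rupture.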